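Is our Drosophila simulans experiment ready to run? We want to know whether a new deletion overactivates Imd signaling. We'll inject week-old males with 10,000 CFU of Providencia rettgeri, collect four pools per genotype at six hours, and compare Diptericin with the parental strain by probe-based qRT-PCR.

Your only indicator has to climb beyond an already powerful response. Indicators pushed close to their upper limit can give normal and excessive signaling the same value. If your inoculum does that to Diptericin, an overactive mutant would pass as normal.

In D. melanogaster, this dose and timing can leave Diptericins blind to a missing Imd inhibitor, possibly through saturation, while Attacin D (AttD) detects the loss. Labs don't all agree, and for your species it is only a suspicion.

Pilot it first, measuring both transcripts at your dose and a weaker one, with unchallenged controls and ideally a pirk mutant. A usable transcript should exceed infected wild type in that mutant. Toll's contribution also varies with the stimulus and can obscure repressors of Relish-only transcription, so prefer a transcript whose induction is lost without Relish but survives without the Toll ligand Spätzle.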